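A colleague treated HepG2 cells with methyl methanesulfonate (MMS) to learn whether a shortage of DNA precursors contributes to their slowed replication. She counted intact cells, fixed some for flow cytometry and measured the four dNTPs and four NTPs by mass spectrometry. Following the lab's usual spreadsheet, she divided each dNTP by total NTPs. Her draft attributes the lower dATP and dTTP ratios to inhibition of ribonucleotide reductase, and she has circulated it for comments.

This conclusion could report a shortage where none exists. MMS can double or triple major NTPs per cell in cancer lines, and doubling the denominator halves the ratio of a completely unchanged dNTP.

She should first divide summed NTPs by her intact cell counts. If that value is stable across treatments, she can keep R = (treated dNTP/ΣNTP) ÷ (untreated dNTP/ΣNTP). If it moves either way, she should compare each dNTP per intact cell. Total biomass is a poor substitute, because dead cells contribute mass after their nucleotides have escaped.

Her expectation also needs revisiting. When damage slows replication and the reductase keeps working, unused dNTPs tend to build up. Soon after MMS, the increases may involve dCTP and dGTP, although findings are mixed and she should check all four in her own extracts. Several marked decreases per intact cell would suggest restricted supply, whereas one modest decrease would not establish it.

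The revision should include absolute amounts, viability and DNA profiles, since accumulation in early S phase can also shift average pools.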